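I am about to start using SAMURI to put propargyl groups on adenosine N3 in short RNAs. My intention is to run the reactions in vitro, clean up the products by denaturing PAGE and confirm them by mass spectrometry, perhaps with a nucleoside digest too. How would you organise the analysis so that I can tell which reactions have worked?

Most people would add 38 Da to the starting mass and look for that in the purified sample. That can condemn a successful reaction, because these RNAs emerge from gel purification at +28 Da with their click reactivity retained. Hydrolytic ring opening to +56 Da, followed by departure of a formyl group, is the probable explanation, though it rests on masses and reactivity.

Plan on two measurements. Run crude product and unmodified RNA as soon as the one-hour reaction ends, when +38 Da is correct. Then run the purified product, anticipating +28 Da.

Before discarding anything, try clicking it. Workable conditions are 1 hour at 37 °C with 10 μM RNA, 1 mM biotin azide, 500 μM CuBr and 1 mem-free equivalent of ligand stock to give 1 mM TBTA, in water/DMSO/tert-butanol (5:3:1). Load unclicked product in the neighbouring lane, since the modification causes a shift of its own.

For digests of purified RNA, pull out the m/z 296.13 trace. You would miss the product at 306.12, and also at 260 nm, where it overlaps guanosine and is probably a weak absorber.

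Skipping the gel is not a proven way to preserve +38 Da, as the workup may merely provide time. Inspect gel-free, stored or long-incubated material at +38, +28 and possibly +56 Da. Should you need the original adduct, purify half a fresh sample on a gel, keep the remainder at pH 7.5 and the elution temperature throughout, and measure both. If purification gives much more conversion, try another cleanup and check the mass again. If the halves convert equally, work with fresh RNA. If both stay intact, retain +38 Da as your target. This guides handling without identifying the structure.

The behaviour is established for short, related RNAs in vitro, so check afresh in long RNAs or cells. For your present work, count clickable +28 Da RNA as a success and use it.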